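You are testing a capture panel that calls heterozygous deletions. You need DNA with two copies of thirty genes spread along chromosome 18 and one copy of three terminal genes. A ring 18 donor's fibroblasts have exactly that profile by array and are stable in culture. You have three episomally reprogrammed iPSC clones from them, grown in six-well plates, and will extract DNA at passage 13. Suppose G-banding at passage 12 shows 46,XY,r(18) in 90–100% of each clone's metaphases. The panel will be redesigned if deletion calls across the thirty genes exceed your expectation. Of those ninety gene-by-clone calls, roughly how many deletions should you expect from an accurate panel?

Start with what each measurement tells you. The array establishes copy number in the fibroblasts. The banding establishes that most iPSC metaphases contain a ring derived from chromosome 18. To expect zero deletions, you must also assume that this ring still carries everything the fibroblast ring did.

Simple ring loss is not much of a threat. Even if a tenth of the cells lacked it, average copy number would be 1.9, well above a heterozygous deletion call. Replacement of the ring by a second normal chromosome would erase the three terminal deletions, but would leave your thirty genes at two copies. The karyotypes argue against either taking over, and one more passage should change little.

Loss of material within the ring is harder to dismiss. An exchange between sister chromatids can produce a double ring with two centromeres, which breaks at division and can close again with pieces missing. Stability in fibroblasts gives limited reassurance, because reprogramming passes each clone through a single cell and then many rapid divisions. An early altered ring can therefore fill a clone. Rings also band poorly, and a smaller one is still written r(18), so the reported karyotype could conceal substantial losses.

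Now consider how those losses would count. Your genes average about 2.5 megabases apart, so losing 15 to 25 megabases removes six to ten together. Two or three clones affected on that scale would give roughly twelve to thirty correct deletion calls, which you would wrongly blame on the panel.

Expect roughly twenty deletions out of ninety, in runs of neighbouring genes that differ between clones. That number is a loose estimate: ring rearrangement is an unproven risk here, and zero remains possible. Run an array on each clone's passage 13 DNA, and count only calls that disagree with it towards redesigning the panel.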